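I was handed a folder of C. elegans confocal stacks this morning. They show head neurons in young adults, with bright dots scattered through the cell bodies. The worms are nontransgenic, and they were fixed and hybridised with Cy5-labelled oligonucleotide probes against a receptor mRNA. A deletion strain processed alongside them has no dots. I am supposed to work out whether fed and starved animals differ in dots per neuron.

The label here is a dye added after fixation, so these neurons never made a fluorescent protein. I would worry about dots from an mNeonGreen fusion, because that tag can aggregate alone, even at single copy, and I would want a tag-only control and a monomeric EYFP version. Neither has anything to test here, and the deletion strain already supports probe specificity. I will code the files, detect spots in three dimensions with one threshold, average the counts per neuron within each worm, and compare fed with starved animals.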